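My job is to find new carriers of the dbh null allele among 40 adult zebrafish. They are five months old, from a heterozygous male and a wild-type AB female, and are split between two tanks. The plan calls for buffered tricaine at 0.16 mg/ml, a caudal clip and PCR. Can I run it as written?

I'll be giving one dose to animals of unknown genotype, which matters if a sensitive class is hidden among them, since it can be lost while the majority recover. This line has such a class. Adult dbh homozygotes often die at 0.16 mg/ml, for unknown reasons, so any group that might include them gets 0.08 mg/ml from the outset.

A homozygote needs a null allele from each parent, though, and this mother has none to give. I expect about twenty heterozygotes and twenty wild types, and no problem has been reported for either. I'll use the written 0.16 mg/ml, clip each fish once it is unresponsive, and recover it in system water as usual.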